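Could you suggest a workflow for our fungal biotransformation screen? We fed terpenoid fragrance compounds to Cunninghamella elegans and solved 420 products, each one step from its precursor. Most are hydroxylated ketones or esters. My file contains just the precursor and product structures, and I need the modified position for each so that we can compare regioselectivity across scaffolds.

Most people would reach for RXNMapper, but start with maximum common substructure (MCS) alignment. Your file gives the added oxygen no source, and RXNMapper may borrow a carbonyl oxygen to supply it, creating false sites. That probably explains why it yields roughly three times as many partly right labels. LocalMapper performs about as well as MCS. Align each pair and, for hydroxylations, mark the atom gaining a neighbour. Evidence for this ranking is narrow, so compare against hand labels, keeping exact, partial and neighbour-only matches apart and inspecting partial ones for borrowed atoms.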